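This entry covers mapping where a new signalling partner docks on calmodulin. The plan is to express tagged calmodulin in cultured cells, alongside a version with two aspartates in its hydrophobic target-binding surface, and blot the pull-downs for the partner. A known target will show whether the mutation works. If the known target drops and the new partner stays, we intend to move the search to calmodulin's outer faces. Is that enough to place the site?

Make a second mutant with lysines at the same two positions, and test it beside the aspartate version before moving the search. A partner can survive one charged mutant and still be sensitive to that site. With overexpressed TRC40 in cultured cells, groove aspartates weaken binding of most clients but spare golgin-84, perhaps by attracting its transmembrane histidine. Lysines at those positions reduce its binding substantially. Calmodulin could mislead you in a similar way, and your known target would not reveal it.

1. Express empty vector, parent calmodulin, the aspartate mutant and the lysine mutant in parallel. Empty vector defines background, and the matched mutants show whether retention depends on which residues occupy the site.
2. Prepare cytosol without detergent or crosslinker, since detergent can disturb hydrophobic contacts and crosslinker can capture mere neighbours. Keep calcium the same throughout, as it controls exposure of calmodulin's binding surfaces.
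3. Run all four pull-downs together and blot for the bait, the new partner and the known target. The known target should drop with the aspartates, confirming that they impair ordinary binding.
4. Divide each partner signal by the recovered bait signal, and compare each mutant with the parent. Otherwise a poorly expressed mutant can look like one that has lost binding.
5. Score a loss with either mutant as binding that is sensitive to the hydrophobic surface. Retention with the aspartates does not cancel a loss with the lysines.
6. Treat binding above background with both mutants as a lead towards another site, to be confirmed by direct mapping.

Do this whether or not the partner has a histidine in its likely binding segment, since that residue is not a dependable guide. If either mutant loses the partner, keep mapping within the hydrophobic surface. If both retain it, start on the outer faces.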